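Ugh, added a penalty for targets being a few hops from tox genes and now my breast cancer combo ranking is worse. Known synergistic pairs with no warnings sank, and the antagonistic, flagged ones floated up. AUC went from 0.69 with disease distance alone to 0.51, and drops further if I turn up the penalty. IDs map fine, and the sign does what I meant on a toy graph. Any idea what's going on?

Your penalty is probably cancelling the efficacy signal, so drop it. Synergistic, unflagged pairs tend to lie closer than antagonistic, flagged ones to both cancer and tox genes, possibly because their targets are more central.

Correlate the penalty with disease proximity and target degree. If it tracks degree, use z-scores against about 1,000 degree-matched random sets. If it tracks disease proximity, regress that out. Also try counting only direct hits and first neighbors of a small, organ-specific tox set, averaging over targets. These may still point backward.

A better bet is measuring which genes the targets preferentially reach. Run a random walk from each pair's pooled targets (restart 0.5), keep non-seed genes above the probability elbow, and run positive-tailed preranked enrichment. Reward disease enrichment and penalize general toxicity and liver injury enrichment. Cardiotoxicity and neurotoxicity can stay reversed.

Then test any new penalty alone against the warning labels, since synergy and safety are different outcomes. If it cannot score flagged pairs as riskier on held-out drugs, keep your 0.69 ranking and filter afterward using drug label toxicities.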